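An antibody that barely binds refrigerated respiratory syncytial virus might be written off as a poor antibody. Yet its target, a surface protein, can spontaneously refold within days. The protein is still there, but the shape that the antibody recognises has largely gone.

A changing signal in a bead-based antibody test might likewise be blamed on the serum. But beads refrigerated for weeks can drift in either direction, probably because their protein coatings are unstable. In each case, a change in the stored tool is attributed to the thing being tested.

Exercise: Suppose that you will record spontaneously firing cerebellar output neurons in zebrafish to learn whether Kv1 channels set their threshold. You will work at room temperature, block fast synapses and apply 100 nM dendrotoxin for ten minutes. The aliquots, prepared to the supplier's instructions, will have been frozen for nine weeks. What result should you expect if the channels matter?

Solution: This experiment also probes an unknown with a tool prepared long beforehand. Molecules can lose their working form during such an interval without any visible sign.

The toxin corresponds to the particles or beads, and the neuron to the antibodies under test. Active toxin should lower threshold if sensitive channels normally hold it up. Weakened toxin would give a smaller shift or none, inviting a false claim that fish differ from mammals.

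The analogy supplies neither a mechanism nor a shelf life. It is a separate, thinly documented observation that frozen dendrotoxin can lose potency within weeks. For stock beyond about four weeks, a null requires a positive control or a repeat with fresh toxin. Run the same batch through the same perfusion system onto a rodent cerebellar slice, where it should increase spontaneous inhibitory currents in Purkinje cells.

The shift in fish is uncertain, but in mammalian cerebellar nuclear neurons it is only about 1.5 to 4 mV. Restore the control interspike voltage with steady current, average at least 50 spikes per condition, and read threshold at 10 V/s.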